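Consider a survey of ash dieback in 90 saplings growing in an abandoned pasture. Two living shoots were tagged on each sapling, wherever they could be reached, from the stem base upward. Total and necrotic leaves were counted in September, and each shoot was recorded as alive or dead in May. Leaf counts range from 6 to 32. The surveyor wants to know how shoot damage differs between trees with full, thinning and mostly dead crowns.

Analyse shoots with more than 20 leaves as a separate class before comparing crowns. These are typically collar sprouts on badly damaged saplings. Despite their susceptible hosts and extra leaves, they can show much less necrosis and spring mortality than ordinary shoots, so pooling can make the sickest trees look healthy. If half the shoots in a crown class are sprouts and all survive, its apparent mortality is halved. The evidence for this pattern is limited, so check the cutoff by plotting both outcomes against leaf count within each plot and year.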